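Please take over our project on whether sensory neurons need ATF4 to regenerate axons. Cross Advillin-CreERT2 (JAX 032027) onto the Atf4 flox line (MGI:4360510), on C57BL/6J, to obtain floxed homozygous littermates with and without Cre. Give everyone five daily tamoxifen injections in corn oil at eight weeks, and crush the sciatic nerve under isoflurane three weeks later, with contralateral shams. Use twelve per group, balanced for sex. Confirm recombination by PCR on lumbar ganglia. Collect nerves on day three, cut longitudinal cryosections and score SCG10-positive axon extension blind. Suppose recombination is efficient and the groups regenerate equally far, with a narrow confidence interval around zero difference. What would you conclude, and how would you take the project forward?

A narrow interval around zero would show that adding Cre made little difference to early regrowth. Whether that makes ATF4 dispensable depends on the two groups really differing in functional ATF4, which recombination PCR does not measure.

Several explanations for a false negative are fairly weak. Three weeks should amply clear existing ATF4 message and its short-lived protein. Both groups receive tamoxifen and isoflurane. SCG10 preferentially marks regenerating sensory axons, limiting masking by motor fibres. A few unrecombined neurons could supply the longest axons, but efficient recombination makes them unlikely to sustain normal extension across the population.

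The allele deserves more attention, because its structure cannot be assumed from the description “flox”. If it is a knockout-first design that retains its trapping cassette, or if the inserted sequences disturb this compact gene, homozygous Cre-negative mice could already be deficient. Both groups would then regenerate equally poorly while PCR and shams looked correct. A severe deficiency would probably reveal itself through small eyes, poor growth or missing homozygotes, but a partial one might not. Conversely, if excision spares the sequence encoding the DNA-binding and dimerisation region, a shortened product could retain some activity. Neither defect is established here, but comparing floxed littermates cannot exclude either.

The provisional conclusion is that recombining this allele in adult sensory neurons has little effect on extension at day three. Before calling ATF4 dispensable, take two precautions. First, check the allele record and the colony's actual sequence for residual cassettes and the exons removed. Second, measure ATF4, using a validated C-terminal antibody, and its target transcripts in injured ganglion neurons from both groups and from tamoxifen-treated wild-type mice. Normal induction in floxed controls and its loss with Cre would justify reporting, with good confidence, that early regrowth does not need neuronal ATF4. Otherwise, the experiment needs repeating with a validated conditional null.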